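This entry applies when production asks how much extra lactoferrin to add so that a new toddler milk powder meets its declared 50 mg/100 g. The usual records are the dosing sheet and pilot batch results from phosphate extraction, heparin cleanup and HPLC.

1. Measure spike recovery in this powder before recommending more ingredient, because analytical losses resemble underdosing. Plain pH 8 phosphate often suffices, but laboratories differ unexplainedly on partially hydrolysed formula.
2. If under 90% returns, use pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Together these aid release and capture, though less at higher pH.
3. Consider two or three extractions, since the content is below 100 mg/100 g.
4. Recheck recovery before setting the dose, because only one laboratory's evidence supports the recipe.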